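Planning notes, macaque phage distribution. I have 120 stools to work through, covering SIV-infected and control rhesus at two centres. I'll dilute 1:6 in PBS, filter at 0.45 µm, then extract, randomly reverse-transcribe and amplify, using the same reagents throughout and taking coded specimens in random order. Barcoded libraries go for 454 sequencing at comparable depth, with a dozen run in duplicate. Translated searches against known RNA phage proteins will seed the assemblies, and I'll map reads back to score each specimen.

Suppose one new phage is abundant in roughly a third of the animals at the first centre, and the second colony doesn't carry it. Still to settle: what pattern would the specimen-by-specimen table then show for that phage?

Imagine that your finished table proved wrong even though all twelve duplicates agreed. The step they can't see is one shared by both copies, such as phage RNA arriving in an extraction reagent or enzyme and being faithfully amplified. But you are using the same reagents throughout, on coded specimens in random order. A reagent contaminant would reach both colonies, perhaps favouring specimens with little RNA, and a bad processing day would also hit both. To make a sequence abundant at only one centre, it would have to enter before randomisation, for example through collection supplies. Those are an unlikely source of enough RNA phage to compete with stool nucleic acid.

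The other route is transfer from true positives, through carryover or misassigned barcodes. Duplicates sharing an extract or a sequencing pool could miss that too. It usually moves only a small fraction of reads, so it could put a stray read or two into a negative specimen, but would hardly produce abundant coverage across the genome. It matters only if you score any single read as positive. Require several distinct reads at separate positions, since amplification and 454 sequencing both generate duplicates.

You should therefore see a patchy, centre-specific table. Roughly a third of the first centre's animals will be clear positives, with many reads spread across the assembly. That would be about 20 specimens if the centres contribute equally and each animal gives one stool. The rest there will be mostly negative, perhaps with a few low-level carriers, and the second centre will be negative throughout, apart from possible stray reads below your threshold. Duplicates should agree except near the detection limit, and positives should not track processing order or batch. Nothing given predicts an association with SIV status. You can read that pattern as a real difference in carriage between the colonies.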